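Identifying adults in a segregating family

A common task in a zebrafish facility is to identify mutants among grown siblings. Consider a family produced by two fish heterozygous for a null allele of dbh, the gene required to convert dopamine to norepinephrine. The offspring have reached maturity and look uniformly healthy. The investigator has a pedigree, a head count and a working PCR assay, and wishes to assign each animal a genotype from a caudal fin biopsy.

Ordinarily, the whole family would be anesthetized in 0.16 mg/ml tricaine. The flaw is that this concentration often kills adult dbh homozygotes, which survive 0.08 mg/ml. Testing the ordinary bath on a few animals offers little protection, since three out of four siblings are not homozygous and their recovery gives false reassurance. The essential rule is to use the lower concentration for every unidentified fish from the outset.

First, calculate the stock volume as target concentration multiplied by bath volume, divided by stock concentration. A 200 ml bath at 0.08 mg/ml takes 4 ml of buffered 4 mg/ml stock and 196 ml of system water.

Second, immerse a single fish. Take the biopsy as soon as it loses equilibrium and no longer reacts to a gentle tail pinch, while the gill covers are still beating regularly. Allow extra time for induction, and never strengthen the common bath for slow individuals. An animal that remains responsive should recover uncut, pending an alternative agreed with the veterinarian.

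Third, transfer the fish directly to fresh system water, flushing the gills if ventilation weakens. Observe it until it swims normally, and inspect it later that day and the following morning.

Finally, genotype the dead as well as the living, and compare mortality and recovery time among genotypes. A family of N should contain about N/4 homozygotes, with a standard deviation of √(3N/16). Losses clustered in that class after biopsy implicate the procedure.

Identified homozygotes need continued care because they sometimes die during or soon after mating. Propagate the stock through heterozygotes. If mutants must be bred, keep reserves, handle them sparingly and inspect them afterward.

These recommendations derive from practice in a single laboratory, and the mechanism is unknown. They do not establish that intermediate concentrations are safe, nor do they supply doses for larvae, prolonged surgery or other anesthetics.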